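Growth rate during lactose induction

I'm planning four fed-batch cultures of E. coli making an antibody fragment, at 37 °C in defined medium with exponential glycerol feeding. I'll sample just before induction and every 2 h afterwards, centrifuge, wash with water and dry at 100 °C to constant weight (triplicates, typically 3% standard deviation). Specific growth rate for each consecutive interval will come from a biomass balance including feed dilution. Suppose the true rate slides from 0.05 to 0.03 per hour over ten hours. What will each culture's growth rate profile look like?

Consider what a cell does between your samples. It is taking up glycerol as fast as it arrives, adjusting to lactose and diverting resources into antibody fragment. In two hours it adds only about 6 to 10% to its mass. Once sampled, it loses its feed, runs short of oxygen and is washed in water, which can release some small solutes. Could that distort the rate? Ten more minutes of growth at its previous pace would add under 1%, and a consistent fractional washing loss cancels between samples. With prompt, cold handling, the mass you weigh should represent the cell in the reactor well enough.

The larger difficulty is how little it has grown compared with your measurement error. Each rate is the difference between two log biomass values divided by two hours. A 3% standard deviation becomes about 1.7% for the mean of independent triplicates, giving a rate error of about 0.012 per hour. If 3% describes the reported mean, it is 0.021. Your five true interval rates would be about 0.048, 0.044, 0.040, 0.036 and 0.032, so the noise would need to be several times smaller to follow those steps. Neighbouring intervals also share a sample, so one high weight raises one rate and lowers the next.

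Each culture will therefore most likely show a zigzag around 0.04 per hour, with values commonly between 0.02 and 0.06 and the decline largely hidden. An illustrative profile is 0.058, 0.029, 0.052, 0.024 and 0.041. The four cultures will seem to dip and recover at different times even if their cells behave identically. Instead, fit a smooth curve to log total biomass, corrected for sample withdrawal, across all time points. Each culture's average rate will be good to roughly 0.003 per hour, but the 0.02 decline will be uncertain by about 0.014 in one culture and 0.007 with all four pooled. For individual profiles, add a continuous signal such as off-gas carbon dioxide, used in a carbon balance anchored to the dry weights.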